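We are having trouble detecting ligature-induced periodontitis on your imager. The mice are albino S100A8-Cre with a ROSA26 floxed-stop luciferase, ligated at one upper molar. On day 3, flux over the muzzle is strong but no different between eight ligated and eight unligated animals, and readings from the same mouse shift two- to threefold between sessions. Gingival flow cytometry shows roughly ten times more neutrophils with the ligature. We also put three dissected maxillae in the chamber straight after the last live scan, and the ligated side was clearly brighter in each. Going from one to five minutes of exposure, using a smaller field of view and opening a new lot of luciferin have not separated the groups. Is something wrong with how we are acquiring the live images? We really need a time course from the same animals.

Your acquisition is probably fine, and the likeliest problem is background from the S100A8-Cre driver. This cross labels neutrophils throughout the jaw and skull marrow, and possibly keratinocytes in the muzzle skin, which can swamp a tiny gingival signal buried behind cheek and bone. Your dissected maxillae show that the reporter works. Longer exposures collect more background too, while head angle and luciferin timing probably contribute to the swings between sessions.

I would try one small pilot. Give 150 mg/kg luciferin subcutaneously for more consistent uptake, and image every two minutes for about 30 minutes to find the plateau. Place each mouse supine in a fixed holder, gently open the mouth, and retract the tongue and cheek so the molars face the camera. Mask the remaining muzzle with matte black material, and compare identical small ROIs over the ligated and opposite molars. Check that the ligature is still present each time.

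Run three or four mice per group on two consecutive days. Continue only if the side-to-side ratio separates the groups by more than it varies within a mouse.

If it does not, live bioluminescence is unlikely to work with this cross. Consider LysM-Cre, which can give better live contrast in inflamed eyes despite being less specific. That may not hold for gingiva, and it also labels marrow and macrophages, so repeat the live pilot alongside flow before committing a cohort.

Otherwise, in vivo micro-CT at baseline and around days 7 and 14 would give you a time course in the same animals, although of bone loss. For neutrophils, add separate cohorts for flow and ex vivo imaging.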